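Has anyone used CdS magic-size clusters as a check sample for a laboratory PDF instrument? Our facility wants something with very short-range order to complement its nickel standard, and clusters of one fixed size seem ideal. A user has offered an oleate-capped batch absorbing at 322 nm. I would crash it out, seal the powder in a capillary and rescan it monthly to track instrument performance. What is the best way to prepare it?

Ask for a new batch made from cadmium phenylacetate. Crashing out and washing oleate clusters can turn some into conventional quantum dots, giving your check sample the very long-range correlations you wanted to avoid. Phenylacetate appears to prevent this, but nobody has established why, and reports from other labs are mixed. Test a small portion yourself.

Take its absorption spectrum before workup, after every wash and once dry. You want a band that stays put, remains about 10 nm wide and gains nothing on its red side. Stop washing once free ligand is gone, and try an aprotic antisolvent, because alcohols can promote the 311 nm isomer.

Sealing the capillary will not lock in the structure. The solid can change to the 311 nm form at 15 °C and return at 50 °C, altering the PDF mainly at 5–17 Å. You could mistake that for instrument drift. Dry it quickly under vacuum, regulate its temperature from then on, including during scans, and follow a companion portion by absorption. If it changes within a month, it cannot serve as your monthly reference.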